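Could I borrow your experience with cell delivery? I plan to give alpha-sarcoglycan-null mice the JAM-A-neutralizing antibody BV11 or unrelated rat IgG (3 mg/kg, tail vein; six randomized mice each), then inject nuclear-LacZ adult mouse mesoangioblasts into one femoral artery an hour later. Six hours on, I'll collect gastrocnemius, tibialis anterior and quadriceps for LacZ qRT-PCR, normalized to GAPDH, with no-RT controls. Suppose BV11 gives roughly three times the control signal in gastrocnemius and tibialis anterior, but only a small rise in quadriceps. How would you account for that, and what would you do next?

Let's draw the artery first. Cells injected into the femoral artery travel downstream towards the popliteal and tibial vessels, which feed gastrocnemius and tibialis anterior. Much of the quadriceps supply branches off higher up, near or above a usual injection site, so it probably sees a smaller and more variable share of the bolus. Lower delivery alone would shrink both groups without changing their ratio, but if cells are so scarce that the signal nears the assay floor, or depends on occasional reflux, we lose the contrast too.

We might worry that an antibody against a junctional protein makes vessels generally leaky and the muscles oedematous. To explain our result, that would have to triple cell retention or distort the normalization threefold. Extra water adds neither LacZ nor GAPDH RNA, and passing fluid is much easier than passing a whole cell. A systemic leak also gives us no obvious reason for quadriceps to be spared. It is a reasonable later safety question, but an unlikely explanation here.

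We should also remember that at six hours LacZ RNA reports donor cells both inside and outside vessels. Some will still be lodged in capillaries in both groups. With matched injections and an IgG control, the increase remains a real effect of BV11 on early retention, and easier crossing is the natural mechanism, though PCR cannot locate the cells.

Our best reading is that BV11 increases early donor cell accumulation about threefold in the muscles best supplied by the injection, with the weak quadriceps response most likely reflecting delivery. Next, we would compare raw quadriceps Ct values with the quantification limit and map delivery using fluorescent microspheres from the same site. We would then stain perfused muscle for β-galactosidase, CD31 and laminin to confirm extravasation, and test at three to four weeks for alpha-sarcoglycan-positive fibres and improved function.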